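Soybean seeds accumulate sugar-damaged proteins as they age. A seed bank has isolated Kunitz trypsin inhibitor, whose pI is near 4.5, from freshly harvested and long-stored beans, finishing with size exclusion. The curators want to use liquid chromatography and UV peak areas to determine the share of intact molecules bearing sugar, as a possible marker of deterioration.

Let g be the glycated share, c its capture efficiency on boronate, and n the proportion of unglycated protein sticking. With complete elution, bound area / total area = cg + n(1 − g).

This approximates g when c approaches one and n approaches zero. For acidic proteins, conventional 250 mM ammonium acetate or added magnesium can raise n, whereas 100 mM alone can keep c high. Therefore start there, at pH 8.6, and minimize fresh-bean binding while preserving repeatability. Complete elution takes about 400 mM sorbitol. These values are unproven for soybean, so verify both fractions by mass spectrometry.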